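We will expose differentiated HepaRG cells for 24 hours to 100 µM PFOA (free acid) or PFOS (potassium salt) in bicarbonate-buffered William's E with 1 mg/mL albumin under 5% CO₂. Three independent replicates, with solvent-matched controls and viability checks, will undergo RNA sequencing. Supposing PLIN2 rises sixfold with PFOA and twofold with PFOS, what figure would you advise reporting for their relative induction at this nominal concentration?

The comparison is between two fold changes, each measured against its solvent control, so the main question is whether anything besides the compounds' own behaviour separates them.

One possibility is the difference in chemical form. PFOA free acid releases 0.1 mM of protons into roughly 26 mM bicarbonate held under CO₂, shifting the equilibrium pH by only about 0.002 units. The PFOS salt adds 0.1 mM potassium to roughly 5 mM already present, a change of about 2%. Altering PLIN2 severalfold would plausibly require a pH shift of tenths of a unit or a far larger ionic change. Both compounds exist as anions in the medium, so the starting form is immaterial here.

Albumin binding also deserves consideration. At 1 mg/mL, albumin is about 15 µM, and its multiple binding sites could sequester an appreciable and unequal share of each compound. Cellular uptake may differ too. These effects could matter for a claim about intrinsic potency, but they are part of the response being compared at the same nominal concentration in this medium.

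Provided the viability checks are satisfactory, the figure to report is 6/2 = 3: PLIN2 expression relative to control was threefold higher with PFOA than with PFOS at 100 µM nominal after 24 hours, a log₂ difference of about 1.58. It should appear alongside the individual sixfold and twofold changes, the albumin concentration and the confidence interval from the direct PFOA versus PFOS contrast. A potency ratio would require concentration–response curves.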